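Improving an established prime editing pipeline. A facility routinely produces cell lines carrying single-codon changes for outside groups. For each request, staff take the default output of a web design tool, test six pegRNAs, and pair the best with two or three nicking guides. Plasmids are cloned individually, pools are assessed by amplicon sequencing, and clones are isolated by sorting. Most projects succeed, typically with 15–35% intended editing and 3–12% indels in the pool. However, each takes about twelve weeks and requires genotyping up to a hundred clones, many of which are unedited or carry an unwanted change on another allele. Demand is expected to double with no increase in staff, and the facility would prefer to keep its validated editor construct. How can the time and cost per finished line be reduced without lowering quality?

The biggest saving is likely to come from sorting better pools, so that far fewer clones need genotyping. Keep the editor, but switch to epegRNAs and replace the default designs with rules that favour codons or nearby silent changes that destroy the PAM and evade mismatch repair. Clear silent changes with the client and avoid splice signals. Prefer PE3b nicks, or no nick when editing allows, because conventional second nicks probably cause most of the damaged alleles. PE3b guides must overlap the edit, so an NGG-only search often finds none. With a standard SpCas9 editor, search NAG PAMs too, which roughly doubles the candidates. NAG is recognised weakly and won't always give a useful nick, so require an improvement over the pegRNA alone.

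Next, enrich for transfected cells by including a fluorescent marker and sorting at 48–72 hours. Transient MLH1dn on a separate plasmid can help lines with intact mismatch repair, but adds little in HCT116 or HEK293T.

To save labour, start projects in fortnightly batches, assemble guides by Golden Gate in plates, and test pegRNA and nick combinations in one round. Genotype crude lysates from duplicate 96-well plates by barcoded sequencing, expanding only the winners.

Let each pool determine the clone count. At 50% correct alleles in a diploid line, roughly a quarter of clones should be homozygous, so 24 will usually yield at least three. Below about 15%, redesign first.

Pilot this on four or five requests, aiming for eight to nine weeks, since clonal growth limits further gains. Retain the final identity, mycoplasma and copy number checks, as a deleted allele can masquerade as homozygosity.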